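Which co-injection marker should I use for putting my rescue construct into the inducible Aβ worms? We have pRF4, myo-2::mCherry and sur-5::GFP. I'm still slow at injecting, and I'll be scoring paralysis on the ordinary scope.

Use myo-2::mCherry at about 2.5 ng/µL, since higher doses can be toxic. Start the rescue construct at 10 to 20 ng/µL and add carrier DNA to 100 ng/µL. The red pharynx is easy to spot, so you won't overlook scarce transformants.

Pick red worms and their non-red siblings onto separate coded plates under fluorescence before the upshift, then score blind on the ordinary scope. Aim for two or three independent lines and a marker-only control in the same Aβ strain, and recover injected animals at 16°C to keep Aβ low.

Avoid pRF4, because rollers tend to paralyze later in this assay, which could pass for rescue. It is also useless as a marker if your strain is CL4176, which already rolls. Choose sur-5::GFP if you need mosaic analysis, provided your strain doesn't already have gut GFP.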